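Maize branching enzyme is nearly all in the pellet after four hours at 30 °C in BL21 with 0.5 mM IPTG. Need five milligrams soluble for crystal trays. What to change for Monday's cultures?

Drop the temperature and the IPTG, since the protein is most likely being made faster than it can fold. Grow to an OD600 of about 0.6, cool the flasks to 16 to 18 °C before inducing, then add 0.1 mM IPTG and leave them for 18 to 20 hours.

Alongside, run 50 mL cultures with 0.02 mM IPTG and, if available, with GroEL/GroES coexpression to help folding. Transform beforehand so that starters are ready on Sunday night. Also check that your construct lacks the transit peptide, which can cause aggregation and would be worth recloning to remove.

Lyse thoroughly in 50 mM Tris pH 8, 300 mM NaCl, 10% glycerol and 0.5 mM TCEP, because unbroken cells can pass for inclusion bodies. Compare total, soluble and pellet fractions, but judge by a small affinity purification. Even 1 mg/L is workable, with eight to ten litres covering losses through gel filtration.

If it stays insoluble, move to a cleavable MBP or SUMO fusion before attempting refolding.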